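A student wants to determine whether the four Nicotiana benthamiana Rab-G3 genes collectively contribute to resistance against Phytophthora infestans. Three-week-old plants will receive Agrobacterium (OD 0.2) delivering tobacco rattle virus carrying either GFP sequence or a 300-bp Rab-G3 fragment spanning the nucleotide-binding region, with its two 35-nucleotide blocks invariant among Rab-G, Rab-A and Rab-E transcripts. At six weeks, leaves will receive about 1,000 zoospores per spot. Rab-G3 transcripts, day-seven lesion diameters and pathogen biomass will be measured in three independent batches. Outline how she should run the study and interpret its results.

Her lesions and biomass will report how well the pathogen grows in the leaf, whatever has been silenced, so the interpretation rests on the fragment's specificity. The plant dices it into small RNAs of about 21–24 nucleotides. Each invariant 35-nucleotide block contains fifteen possible 21-mers that perfectly match Rab-A, Rab-E and other Rab-G transcripts. Together the blocks make up nearly a quarter of the insert, and the virus supplies it abundantly for weeks. Knockdown beyond Rab-G3 is therefore likely.

That matters because Rab-A and Rab-E support secretion and delivery to the plasma membrane, including traffic needed for defence. If Rab-G3 contributed nothing, she could still see reduced Rab-G3 transcripts, larger lesions and more pathogen in all three batches. Broad trafficking defects could also cause stunting or cell death, either mimicking lesions or hiding a real effect. The GFP control accounts for viral infection, but neither it nor the Rab-G3 measurements would reveal the wrong attribution.

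I would have her replace the fragment before starting. She should choose two non-overlapping sets of divergent coding or untranslated sequence, joining short pieces if needed to cover all four genes, and screen them against the transcriptome for 21-nucleotide matches and near matches. She can keep her schedule and GFP control, adding PDS-silenced plants to track silencing. At six weeks, she should measure all four transcripts with primers outside the inserts, along with the closest Rab-G, Rab-A and Rab-E relatives. She can then inoculate healthy, position-matched leaves and measure day-seven lesions and pathogen DNA relative to plant DNA. More disease with both specific constructs would support a collective role in resistance, less would suggest a role in susceptibility, and no change would mean no detectable contribution at that knockdown. A phenotype from the present construct could not be assigned to Rab-G3.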